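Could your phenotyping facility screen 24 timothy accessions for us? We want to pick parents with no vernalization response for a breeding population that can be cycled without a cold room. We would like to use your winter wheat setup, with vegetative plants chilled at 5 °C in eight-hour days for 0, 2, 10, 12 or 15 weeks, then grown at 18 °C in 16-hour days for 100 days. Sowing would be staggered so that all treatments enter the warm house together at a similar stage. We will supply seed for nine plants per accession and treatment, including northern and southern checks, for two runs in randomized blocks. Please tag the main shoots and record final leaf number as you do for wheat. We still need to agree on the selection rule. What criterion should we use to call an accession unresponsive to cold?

Heading without chilling is necessary for your purpose, but it doesn't show that an accession is unresponsive. Timothy can often flower in long days alone and still flower sooner after cold, so I would want a direct comparison between treatments.

Our chilling room supplies eight-hour days as well as cold, and short days can themselves promote later flowering in some temperate grasses. I therefore couldn't assign a response to temperature alone. That matters little here, because you want parents that need neither, and those should pass regardless. Plants also keep making leaves slowly at 5 °C while short days hold back flowering, which could inflate final leaf number and conceal a response. Your staggered sowing should largely remove that problem, provided a similar stage means a similar leaf count.

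The tag concerns me more, because it narrows our attention to one shoot. In wheat, that shoot represents the plant well, and cold mainly reduces the leaves it makes before flowering. Timothy is a perennial whose tillers can remain vegetative beside a flowering stem. Cold could leave main shoot leaf number almost unchanged while bringing many more tillers into head. Also, a shoot that never heads has no final leaf number, so averaging only those that finish could make a strongly dependent accession look indifferent. I am confident about that bias, though less sure how much tiller responses will vary among your accessions.

I would call an accession unresponsive only if its unchilled plants flower about as completely, promptly and abundantly as those given 10, 12 and 15 weeks. Two weeks is probably too short to be a useful test. As working limits, I suggest that at least 16 of the 18 unchilled plants head within 100 days, and that long chilling advances heading by less than a week from transfer, removes less than one leaf, and raises the share of tillers heading by less than ten percentage points. These margins are breeding judgements, and the confidence intervals should fall inside them, since a nonsignificant difference could merely reflect noise. Borderline accessions would remain unclassified.

We would keep plants that never head in the analysis as failures to flower, and accept a run only if the northern checks show their expected response. You can then choose parents from the best unchilled plants within the passing accessions.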